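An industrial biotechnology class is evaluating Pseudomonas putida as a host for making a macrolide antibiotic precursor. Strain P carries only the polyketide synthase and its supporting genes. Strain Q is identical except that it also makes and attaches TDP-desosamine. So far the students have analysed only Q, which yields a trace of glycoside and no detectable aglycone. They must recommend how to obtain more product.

Introducing a sugar pathway can greatly reduce total polyketide output even though all the remaining product is glycosylated.

Question 1. Does Q's chromatogram justify working only on the synthase?

It does not. Ample sugar supply and collapsed production can both leave no aglycone. In E. coli, removing competing sugar pathways can multiply macrolide titre more than ten times from just this starting point.

Question 2. What measurement would reveal the room for improvement?

Culture P and Q identically in biological triplicate, with separate calibration and recovery checks for each compound. Compute R = (Q's glycoside + Q's aglycone) / (P's aglycone), all in moles per litre. If R were 0.05, the rough headroom would be twentyfold, with no promise of reaching it.

Question 3. What should follow a very low R?

The students should remove native routes that consume TDP-4-keto-6-deoxy-D-glucose while protecting rmlA and rmlB, which produce it. The E. coli targets are rmlC, wecDE and vioAB, so they should look for dispensable counterparts. Benefit in Pseudomonas is not established, and they must check each mutant's absolute glycoside titre against its parent's.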